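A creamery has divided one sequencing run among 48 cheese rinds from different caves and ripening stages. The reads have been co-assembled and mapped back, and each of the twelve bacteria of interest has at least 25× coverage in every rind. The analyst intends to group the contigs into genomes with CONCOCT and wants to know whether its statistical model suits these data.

Start from how reads land on a contig. With length l, read length r and coverage c, the count X is roughly Poisson with mean m = cl/r. Its standard deviation is √m, so for large m, log X is approximately Gaussian with standard deviation 1/√m.

CONCOCT adds a pseudocount, takes logarithms and fits Gaussian clusters, so it needs m to be well above zero. When a fixed budget is spread so thinly that contigs receive only a few reads per sample, noise and pseudocounts distort the profiles. Fewer, deeper samples or a multinomial mixture of raw counts would then be preferable.

Here, however, c is at least 25. A 1,500-base contig with 150-base reads has m ≥ 250, giving sampling noise of about 6% or less. The pseudocount is negligible.

Therefore, run CONCOCT as intended on all 48 rinds, with one coverage column per rind. Evidence on where shallow sampling starts to hurt is mixed, so confirm the bins' completeness and contamination with single-copy genes.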